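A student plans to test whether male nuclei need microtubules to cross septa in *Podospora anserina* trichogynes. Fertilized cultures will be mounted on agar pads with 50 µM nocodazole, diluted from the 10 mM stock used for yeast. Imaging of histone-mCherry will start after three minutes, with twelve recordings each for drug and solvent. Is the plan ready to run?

The whole test hangs on a single concentration that earned its reputation elsewhere. When a new target needs more, it shows little response, and "less sensitive" gets recorded as "unaffected". Gels stained for hydrogenase illustrate this: some enzyme forms look absent under dilute hydrogen but appear under pure hydrogen, probably because their requirement is higher.

The yeast dose may be this experiment's dilute gas. Should microtubule bundles survive it, nuclei might cross septa on them, and the student would dismiss the very tracks being used.

The plan therefore needs a pilot. For reasons not established, mounting *Podospora* in as much as 175 µM can leave bundles, whereas about 350 µM removes nearly all at once. Because findings differ among laboratories, this must be confirmed locally. Replace the stock first, since reaching 350 µM from 10 mM would add 3.5% DMSO, against about 1.1% from 33 mM. Dilute just before use and look for crystals. Then mount tubulin-GFP trichogynes on the same pads, in roughly doubling doses from 30 to 350 µM with matched solvent controls. Adopt the lowest dose that leaves no bundles at three minutes.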